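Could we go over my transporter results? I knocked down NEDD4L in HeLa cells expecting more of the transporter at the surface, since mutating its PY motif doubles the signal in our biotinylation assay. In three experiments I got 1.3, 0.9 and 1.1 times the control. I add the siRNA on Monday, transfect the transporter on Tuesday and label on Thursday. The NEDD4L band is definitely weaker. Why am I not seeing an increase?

Most likely there is still enough ligase activity to do the job. The PY mutation blocks recruitment of the whole NEDD4 family, whereas your siRNA partly removes one member. Your three values amount to no detectable change.

1. The knockdown may be too shallow, since a weaker band can still be plenty of enzyme. Quantify Thursday's lysate against 100%, 50%, 25% and 10% control loadings. If more than about 20% remains, give two siRNA doses 48 h apart before transfecting the transporter.
2. Another ligase may be covering. NEDD4 is the first candidate, followed by ITCH, WWP1 and WWP2, so try combined knockdowns.
3. Overexpressed transporter may be narrowing your window, although the mutant's doubling shows regulation is still working. Try a quarter of the DNA.

Next time, compare control, NEDD4L, NEDD4 and double knockdown at equal total siRNA, with both wild-type and PY mutant transporter. Measure surface and total protein, with transferrin receptor as a surface reference. The right knockdown should lift wild type towards the mutant while leaving the mutant unchanged.

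If nothing does, overexpress active and catalytically dead NEDD4L to see whether it can act on the transporter. Dead ligase can cover the motif, so like the mutation it may also exclude other partners. Whether those matter is uncertain and may vary between cells, and a negative siRNA result can't settle it. To test whether NEDD4L is required, compare wild type and mutant in a CRISPR knockout, removing NEDD4 too if needed. If it is, the gap should close, then reopen when you add NEDD4L back.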